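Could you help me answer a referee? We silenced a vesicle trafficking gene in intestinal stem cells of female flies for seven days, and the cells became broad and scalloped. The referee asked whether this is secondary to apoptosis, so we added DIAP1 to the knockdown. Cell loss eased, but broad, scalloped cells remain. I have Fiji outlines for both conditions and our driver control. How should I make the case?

First repeat the experiment with an age-matched DIAP1-only group. Limited evidence indicates that DIAP1 itself can broaden these cells, and scalloping increases with size, so your remaining phenotype might come from the inhibitor.

Claim apoptosis-independent enlargement only if knockdown plus DIAP1 exceeds that new baseline. Comparable areas are inconclusive.

For scalloping, graph form factor (4π × area/perimeter²) against area. If it declines, compare equally sized cells, with guts as replicates. Scalloping that matches knockdown alone and exceeds DIAP1 alone lets you tell the referee that apoptosis is probably not the main cause.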